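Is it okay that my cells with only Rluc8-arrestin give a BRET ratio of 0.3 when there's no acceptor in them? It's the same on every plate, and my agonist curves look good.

Yes, that's normal. Rluc8 has a broad emission spectrum, so some of its light passes through the acceptor filter even when there is no acceptor. The resulting ratio depends on your filters, substrate and detector, and 0.3 is entirely reasonable for a typical Rluc8 and Venus or YFP setup. Getting the same value on every plate is just what you want.

How you handle it depends on what you report:

- For net BRET, subtract the same plate's donor-only ratio from each sample's ratio. A reading of 0.38 then becomes 0.08.
- For agonist-induced ΔBRET, subtract the matching vehicle ratio. The background cancels, so no further correction is needed.

Keep two or three donor-only wells on each plate as a check on the reader, and expect a new value if you change filters, gain or substrate type. Otherwise, carry on as you are.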